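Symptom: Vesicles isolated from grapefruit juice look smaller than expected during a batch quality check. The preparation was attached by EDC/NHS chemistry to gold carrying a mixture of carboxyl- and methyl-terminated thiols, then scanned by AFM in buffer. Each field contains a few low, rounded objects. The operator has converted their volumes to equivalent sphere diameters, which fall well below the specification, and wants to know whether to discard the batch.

Rejecting the batch now could blame the isolation for an artifact of mounting. This coating can flatten vesicles and roughly halve their apparent size, possibly through rupture or selective capture. Converting volume to diameter cannot restore lost particles.

Remedy: Remount the stock on freshly cleaved mica. Apply 100–200 µL of 0.01% (w/v) poly-L-lysine, then 100–200 µL of 0.2% aqueous glutaraldehyde, then 15 µL of vesicles in amine-free buffer. Allow 30 minutes for each, rinsing thoroughly afterward with PBS at pH 7.2. Scan under PBS in tapping mode within a day. Despite the polycation, this coating tends to retain more vesicles and leave them taller.

Verification: Obtain height H and tip-corrected diameter D for about 100 particles, and plot H/D against (D²H)^(1/3). A downward trend means larger vesicles flatten more. Average roundness is insufficient, since fragments can be round too. The supporting evidence is limited and concerns exosomes, so check the juice vesicles by electron microscopy and trust whichever surface agrees better before deciding on the batch.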